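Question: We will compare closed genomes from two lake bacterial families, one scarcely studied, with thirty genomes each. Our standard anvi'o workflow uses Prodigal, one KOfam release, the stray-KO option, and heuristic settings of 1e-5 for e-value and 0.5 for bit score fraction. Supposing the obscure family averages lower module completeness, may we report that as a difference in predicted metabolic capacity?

Best answer: Comparing a well-known group with an obscure one invites bias, because criteria tuned to the first can disqualify true members of the second. In genomes, that happens when divergent proteins miss a rigid threshold and get no further hearing, making their owners look less capable.

Your settings already provide that hearing. Anvi'o reconsiders unannotated proteins down to half the threshold, at your stated e-value, and assigns a KEGG Ortholog only when all qualifying hits agree. Its stray-KO option also derives cutoffs for profiles lacking them, so you avoid the indiscriminate matches that must be removed from MicrobeAnnotator output.

These are the recommended conditions for bacterial comparisons. Run your workflow unchanged and report the difference as the prediction you describe, noting that proteins too divergent even for this rescue could still contribute to it.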